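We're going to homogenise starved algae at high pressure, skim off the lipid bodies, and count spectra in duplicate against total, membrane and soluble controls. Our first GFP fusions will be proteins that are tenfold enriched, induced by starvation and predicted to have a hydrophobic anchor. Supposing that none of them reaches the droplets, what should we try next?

Look at what never got tested. Each compulsory trait removes the true cases that lack it, leaving only those that fit your expectations. People mapping membrane complexes lose real subunits this way by insisting that partners pull each other down in both directions, when often only one works.

Your three requirements could all exclude coat proteins, so failure wouldn't mean that the fraction held none. In crude algal preparations, real coat proteins can be barely induced, lack an anchor, or be abundant yet unenriched against every control.

Return to the same counts and let abundance suffice. Normalise for protein length, admit the top 10% of those seen in both replicates, remove obvious contaminants, and tag from the top, including a few unenriched proteins. Provided droplets stain intact and the major coat protein is abundant, its flat ratio is no reason to start again.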